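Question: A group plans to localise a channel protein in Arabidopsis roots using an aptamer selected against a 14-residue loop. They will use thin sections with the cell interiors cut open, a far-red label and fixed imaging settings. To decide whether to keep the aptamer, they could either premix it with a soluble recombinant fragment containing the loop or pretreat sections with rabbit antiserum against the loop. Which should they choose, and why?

Model answer: Cell walls often keep antibodies out, but these cells are already cut open. The real difference is that one control occupies the probe, whereas the other tries to cover its destination. Covering fails whenever the covering agent and the probe prefer different sites. Immunisation may yield antibodies to just seven or eight residues of this loop, while aptamer selection is indifferent to immunogenicity. The second option could therefore condemn a sound probe.

Polyclonal antiserum can leave room for an aptamer on a peptide of this size, so resistance to blocking does not prove off-target binding. The evidence is narrow, and whether this serum leaves a gap must be tested.

They should choose the soluble fragment, starting at a 50-fold molar excess over 250 nM aptamer and keeping it present during staining. Root signal should fall, while that of an unrelated aptamer should not. If they also try antiserum and staining persists, they should compare aptamer recovery from antibody-coated beads with and without captured peptide, using real-time PCR. Enrichment with peptide, absent on pre-immune beads, would support a second epitope.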